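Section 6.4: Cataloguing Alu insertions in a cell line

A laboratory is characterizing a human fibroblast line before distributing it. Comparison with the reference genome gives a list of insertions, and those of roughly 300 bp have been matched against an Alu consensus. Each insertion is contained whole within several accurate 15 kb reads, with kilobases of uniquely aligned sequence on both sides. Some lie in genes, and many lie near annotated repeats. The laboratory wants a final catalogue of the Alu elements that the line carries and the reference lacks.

A catalogue made by hastily borrowing short-read exclusion zones would omit many real insertions, because the neighborhoods of reference Alus cover much of the genome.

Those zones are needed when an insertion is inferred from a short stretch of Alu-like sequence. Alu descends from 7SL RNA, so reads from 7SL loci can pass for a new copy, which justifies excluding candidates within 200 bp of them. Unusually long fragments reaching into a reference Alu can also suggest an insertion, so calls resting only on read pairs are excluded within about one fragment length of annotated Alus.

Here, single reads contain the entire insertion and both unique flanks. A neighboring 7SL gene or Alu aligns in its own place, and the new element appears as additional sequence. Nothing is inferred from mate spacing. The ordinary long-read procedure therefore applies.

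1. Keep insertions supported by several confidently mapped reads that agree on position and length.
2. Merge records describing the same event, since an aligner may place one insertion at slightly different coordinates in different reads.
3. Build a consensus of each inserted sequence and annotate it with RepeatMasker, confirming that Alu accounts for most of its length.
4. Look for an A-rich tail and a short target site duplication. If the insertion instead copies a longer block of adjacent sequence, classify it as a tandem duplication.
5. Assign genotypes from the spanning reads with and without the insertion.
6. Check a random sample by PCR across the site, and separately confirm any insertion reported to interrupt a coding exon.

Report the calls that pass, including those beside annotated repeats.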